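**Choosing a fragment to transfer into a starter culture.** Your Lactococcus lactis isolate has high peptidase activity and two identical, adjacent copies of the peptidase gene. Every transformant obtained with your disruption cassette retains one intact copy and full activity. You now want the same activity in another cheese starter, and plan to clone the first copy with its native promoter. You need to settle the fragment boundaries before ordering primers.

**Establish which copy supplies the activity before choosing boundaries.** Knockout recovery can be so lopsided that all your mutants lack the same, unimportant copy. You might then clone that one.

Genotype each mutant using a primer past the insertion site, paired with an upstream flank primer for copy one or a junction primer for copy two. If both classes exist, compare their activities. If copy two was never disrupted, compare promoterless, native-promoter and junction-plus-promoter reporters, checking growth. A stronger junction signal argues for including that region, although it does not prove copy two necessary.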